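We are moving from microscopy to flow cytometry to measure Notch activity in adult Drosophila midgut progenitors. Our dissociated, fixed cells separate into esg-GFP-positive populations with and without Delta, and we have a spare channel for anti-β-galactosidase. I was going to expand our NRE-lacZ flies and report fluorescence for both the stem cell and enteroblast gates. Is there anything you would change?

Expand E(spl)mβ-lacZ instead. NRE-lacZ fails to report the slight Notch activity of stem cells, and changing detectors is unlikely to help. With mβ, expect a dim Delta-positive population and much brighter enteroblasts.

Gate single cells carefully, because an attached enteroblast would swamp a stem cell. Define populations by GFP and Delta alone, then subtract each gate's reporter-free median. Include flies with Notch RNAi induced in adulthood, which should erase the small stem cell shift. The reporter evidence is qualitative, so pilot these controls to establish whether your cytometer resolves that shift.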